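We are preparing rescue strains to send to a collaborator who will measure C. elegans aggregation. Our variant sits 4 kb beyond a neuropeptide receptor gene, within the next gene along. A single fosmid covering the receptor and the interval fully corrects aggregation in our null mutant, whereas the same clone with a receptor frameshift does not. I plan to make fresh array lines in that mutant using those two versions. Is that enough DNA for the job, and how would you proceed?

Yes, use the fosmid you have. A wider overlapping pair deserves a trial when smaller constructs fail despite convincing genetics. The familiar example is exp-1, whose social behavior defect responds to two fosmids totaling a 70 kb span but poorly to either separately. Your map looks similar, but your single clone gives full rescue, so more flanking DNA is unnecessary. The frameshift control also ties that rescue to the receptor.

Inject the intact and frameshifted versions separately, at your established concentration, with identical marker and total DNA. Recover at least three independent transmitting lines for each. Score aggregation in age-matched animals on equivalent lawns, blind to construct, with wild type and the null mutant alongside. Expect the intact clone to restore normal behavior and the frameshifted one to leave it mutant, allowing for ordinary variation among arrays.

Then freeze the verified lines and send both sets, with instructions to pick marker-positive animals for the assays.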